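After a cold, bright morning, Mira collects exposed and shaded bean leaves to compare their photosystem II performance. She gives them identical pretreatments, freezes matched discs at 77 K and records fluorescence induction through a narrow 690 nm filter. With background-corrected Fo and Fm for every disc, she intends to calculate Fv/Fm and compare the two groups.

**1. What would a hasty correction for overlapping emission get wrong?**

It would subtract PSII fluorescence, the very signal Mira wants.

**2. When is such a correction needed?**

It matters when spillover is estimated from a far-red PSI channel, which PSII's lingering tail contaminates. That calls for finding the Fv/Fm minimum, around 750 nm, and fitting the leftover PSII contribution. Mira records only at 690 nm, where emission is essentially all PSII.

**3. What should she calculate?**

She should use the ordinary (Fm − Fo)/Fm for each disc and compare groups, treating plants as replicates.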